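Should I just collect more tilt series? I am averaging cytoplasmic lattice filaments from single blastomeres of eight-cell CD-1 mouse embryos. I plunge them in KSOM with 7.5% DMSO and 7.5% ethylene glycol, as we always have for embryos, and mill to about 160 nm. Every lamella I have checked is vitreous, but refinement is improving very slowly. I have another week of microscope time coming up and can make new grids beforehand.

Keeping a recipe because the ice passes inspection is normal practice, but that check only detects too little cryoprotectant. Too much also passes, while draining the contrast your alignment needs. You are giving single cells roughly triple their requirement.

Make new grids using three minutes in 1.75% of each agent, then three in 2.33%, and plunge the cells well separated. Don't stop at 1.75%, which won't fully vitrify them. Try doses on either side of 2.33% with your plunger, and spend your week on the lowest one that vitrifies dependably.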